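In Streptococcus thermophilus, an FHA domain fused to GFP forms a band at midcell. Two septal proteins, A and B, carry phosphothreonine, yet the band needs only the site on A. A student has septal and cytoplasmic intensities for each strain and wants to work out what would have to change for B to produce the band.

Start with what makes the band. At equilibrium, with free sensor concentration F, each substrate binds an amount N × F/(K + F), where N counts its accessible phosphosites and K is its dissociation constant. Below saturation,

signal from A / signal from B = (N_A/N_B) × (K_B/K_A).

If binding energies roughly add, the affinity ratio splits into a motif factor and a factor for contacts elsewhere. Exchanging motifs, including residue +3, inverts only the motif factor. A can therefore keep recruiting while B stays undetectable. Images cannot separate these factors, so perturb each.

For outside contacts, model the domain with both whole phosphoproteins, comparing interfaces and predicted aligned errors. Mutate a contact unique to A on A, on the sensor, and on both. Weaker bands support it only if phosphorylation and sensor abundance are unchanged and aggregates are absent.

For N, image FHA domains with different peptide preferences. If all follow A, suspect phosphosite availability.

For the motif, swap positions −2 to +3 and verify phosphorylation.

This model guides tests without measuring affinity. Moving both motif and contact to B remains unproven.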